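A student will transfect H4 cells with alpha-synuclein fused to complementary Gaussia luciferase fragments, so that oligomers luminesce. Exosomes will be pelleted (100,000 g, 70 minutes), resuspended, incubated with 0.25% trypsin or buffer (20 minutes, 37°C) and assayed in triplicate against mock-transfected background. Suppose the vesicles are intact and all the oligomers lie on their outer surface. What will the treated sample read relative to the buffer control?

The trypsin-treated sample will read far below the buffer control, at or near the mock-transfected background.

Light is produced only when alpha-synuclein molecules associate and hold the two luciferase fragments together. Trypsin cannot cross an intact vesicle membrane, but here every oligomer is on the outside and exposed to it. Alpha-synuclein is rich in lysines, after which trypsin cuts, and the luciferase fragments contain cleavage sites too.

Could tightly packed oligomers resist digestion? A compact core might survive, but a core alone gives no light. Cutting the reporter or the flexible regions tethering it should be enough to lose complementation. At 0.25%, or 2.5 mg/mL, trypsin is in large excess over the fusion protein, and 20 minutes at 37°C should allow extensive cleavage.

The buffer control undergoes the same pelleting and warming and keeps its reporter intact, so the difference reflects proteolysis. With no oligomers sheltered in the lumen, there is no protected pool to sustain the signal, and the background-subtracted triplicates should retain little or none of the control's luminescence.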